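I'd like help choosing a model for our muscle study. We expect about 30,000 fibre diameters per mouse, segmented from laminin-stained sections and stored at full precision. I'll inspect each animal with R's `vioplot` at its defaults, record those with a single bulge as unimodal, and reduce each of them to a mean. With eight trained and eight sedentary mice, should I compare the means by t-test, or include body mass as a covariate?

Both models inherit an earlier choice, in which a smoothed outline decides whether one number can stand for a whole distribution. Smoothing lends observations from crowded regions to sparse ones, so a shallow trough between two crowds can be filled in completely.

If your mice have thin and thick fibre classes, the outline could therefore show too few modes. You might then report that training enlarges fibres generally, when it has enlarged one class or changed their proportions.

Having 30,000 values doesn't protect you. At that size, default `vioplot` can still merge equal groups about 2.5 within-group standard deviations apart, probably because it smooths too heavily, although other methods resolve them. Don't record "unimodal" on its evidence alone.

For each mouse, run `diptest::dip.test(x)` and compare `DataVisualizations::MDplot` with `geom_violin`. If small p-values and the plots point to two classes, estimate each class's mean and share per animal, and model those. If nothing appears, report "no evidence of multimodality", naming the test and plotting function. Simulate mixtures at your sample size to say what separation was detectable, and then choose your model for the means.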